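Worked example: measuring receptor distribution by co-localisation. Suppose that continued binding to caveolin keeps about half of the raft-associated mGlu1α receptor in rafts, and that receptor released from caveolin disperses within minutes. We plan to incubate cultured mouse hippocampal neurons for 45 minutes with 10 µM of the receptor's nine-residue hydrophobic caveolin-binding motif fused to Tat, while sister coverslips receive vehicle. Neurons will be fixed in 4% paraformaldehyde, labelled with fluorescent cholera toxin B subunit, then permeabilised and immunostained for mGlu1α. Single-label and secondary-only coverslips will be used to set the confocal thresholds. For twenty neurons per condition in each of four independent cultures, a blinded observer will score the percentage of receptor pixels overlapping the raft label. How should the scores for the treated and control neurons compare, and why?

Tat carries the peptide into neurons, where the motif competes with mGlu1α for caveolin. Each time a receptor lets go, the peptide can occupy its place and prevent rebinding. Because released receptor disperses within minutes, 45 minutes allows time for both uptake and redistribution. Cholera toxin B marks the ganglioside GM1, and adding it after fixation limits the clustering it would cause on living cells.

A cationic peptide with a hydrophobic tail might also disturb membranes directly. Could that overturn the prediction? To cancel the expected fall, it would have to drive receptor into GM1-rich regions or greatly enlarge the labelled area. Extensive membrane reorganisation is unlikely with this brief exposure at an ordinary working concentration for Tat fusions, and any loosening of rafts would tend to lower overlap further. A binding-defective peptide would help attribute an observed fall to caveolin, but here that dependence is our starting assumption.

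The treated neurons should therefore score lower than the controls. If competition is complete, about half of the raft-associated receptor leaves, so an illustrative control score of 40% would fall towards 20%. The measured drop will probably be smaller, because competition may be incomplete and confocal pixels are larger than individual rafts, leaving some chance overlap. Comparing the paired means from the four cultures should show a partial loss of co-localisation, with the caveolin-independent pool still in place.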